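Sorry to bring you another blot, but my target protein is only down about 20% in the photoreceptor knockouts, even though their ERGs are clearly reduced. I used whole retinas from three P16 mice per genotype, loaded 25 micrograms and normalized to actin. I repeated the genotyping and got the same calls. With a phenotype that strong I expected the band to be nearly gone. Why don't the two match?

Most likely, the rest of the retina is supplying the band. If your protein is also made in Müller glia or inner neurons, complete loss from photoreceptors could lower the total only modestly while still hurting the ERG. That's especially true with a cone driver.

The quickest test is to stain knockout and control sections together, or use RNAscope against the deleted region if it's long enough and the antibody stains poorly. Empty photoreceptors beside a bright inner retina would settle it. A patchwork means mosaic Cre activity, so quantify the negative fraction and change drivers if it's too small. Uniformly retained signal suggests the protein hasn't turned over by P16, which is plausible with a late Cre, so repeat at four weeks, provided the photoreceptors survive.

The blot could also be compressing the difference, since actin often saturates at 25 micrograms and your target might too. Run 5, 10 and 20 micrograms and normalize to total protein. If staining and blot both barely change at later ages, try a second antibody against the deleted region.

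Routine genotyping only shows that Cre and the floxed allele are present, so run a PCR for the recombined allele on retinal DNA. For a convincing blot, fall back on sorted photoreceptors or tangential sections of outer retina.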